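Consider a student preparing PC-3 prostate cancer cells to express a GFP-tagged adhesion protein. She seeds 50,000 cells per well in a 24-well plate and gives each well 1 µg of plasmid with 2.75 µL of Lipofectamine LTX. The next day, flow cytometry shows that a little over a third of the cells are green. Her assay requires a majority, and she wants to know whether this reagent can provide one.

A quick verdict that the reagent has reached its limit, or needs more DNA, would mistake poor expression for poor delivery. PC-3 cells take up plasmid readily, and the excess probably triggers innate DNA sensors that suppress expression. A tenth of the usual dose can turn a positive minority into a majority.

Prepare triplicate wells with 1, 0.5, 0.25, 0.1 and 0.05 µg of plasmid. Give every well the full 2.75 µL of lipid, however unusual the ratio looks. Do not replace the missing DNA with empty vector, which is also foreign DNA and may cancel the gain, although this is untested. At 24 and 48 hours, record percent positive, brightness and viable count, since their optima may differ. Adopt the lowest dose on the plateau, probably near 0.1 µg.

The evidence is limited to one line, reagent and reporter, so each construct needs its own series. The mechanism is also unproven, because the changed ratio may itself improve the complexes. Measuring IFNL1 transcripts against a lipid-only control shows whether an immune response tracks the dose.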